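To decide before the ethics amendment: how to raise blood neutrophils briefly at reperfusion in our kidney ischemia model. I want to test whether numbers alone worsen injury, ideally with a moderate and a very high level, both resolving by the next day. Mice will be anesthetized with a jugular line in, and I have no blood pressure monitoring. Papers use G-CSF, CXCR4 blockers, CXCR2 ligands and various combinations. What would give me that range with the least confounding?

I'd use plerixafor alone at two doses, starting with 1 and 5 mg/kg subcutaneously an hour before reperfusion. It causes little neutrophil activation, and counts should be near control levels the next day. Expect a severalfold rise at most. Keep it out of the jugular line, because an intravenous bolus can be acutely toxic.

Going higher usually means adding a CXCR2 ligand, which activates neutrophils and alters their recruitment. Any accompanying fall in blood pressure would also worsen kidney injury without your knowing. G-CSF primes the cells and lasts longer, so I'd accept the lower ceiling. If you do add intravenous CXCL1, expect about a further doubling at best, and give it at least 20 minutes after plerixafor, because simultaneous dosing can kill rapidly. This varies between labs, so pilot both tolerance and counts.

Plerixafor also mobilizes other leukocytes and blocks renal CXCR4, so include vehicle, drug-treated shams, and anti-Ly6G depletion with and without drug. The best independent test of numbers is to infuse negatively selected marrow neutrophils slowly through your line at reperfusion, perhaps 2 and 10 million. Many lodge in the lung and liver, so verify the circulating rise.

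Write both approaches and a dose range into the amendment, with a pilot measuring counts at reperfusion and at 2, 6 and 24 hours. Use operated mice, since surgery itself raises neutrophils and may blur your two levels. Hold core temperature at 36.5 to 37 °C, and borrow a tail cuff for the pilot if you can.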